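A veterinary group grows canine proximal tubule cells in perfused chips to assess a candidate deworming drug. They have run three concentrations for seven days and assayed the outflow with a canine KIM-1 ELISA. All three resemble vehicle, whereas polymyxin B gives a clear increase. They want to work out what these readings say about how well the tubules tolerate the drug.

KIM-1 reaches the outflow when cells express it and shed it from their surface. A drug-induced rise therefore needs the drug to reach the cells, injure them and engage that release process.

Working backward, a flat reading has three explanations: no injury, inadequate delivery, or injury without extra release. Polymyxin B separates none of them, because it demonstrates the chain only for itself. In human chips, KIM-1 can stay flat at ten times a cell-killing concentration while that control responds. The evidence is limited, and canine cells need their own check.

Each alternative dictates a measurement. To detect killing, stain chips at every dose, plus both controls, with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count at least three random regions per tubule and calculate viability per chip as 100 × (nuclei − dead cells) / nuclei. To establish delivery, measure drug and metabolites in inlet medium, outflow and lysates by LC–MS/MS.

Extra death means the marker missed injury. "No detectable injury" follows only with unchanged viability and confirmed exposure, preferably in cells from several dogs.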